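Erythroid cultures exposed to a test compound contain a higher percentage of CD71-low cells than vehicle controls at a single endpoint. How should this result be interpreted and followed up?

The result shows a change in CD71 distribution, which is not enough to establish faster differentiation. CD71 falls as erythroblasts mature, but it also responds to iron status, proliferation and receptor trafficking. The percentage can also rise because CD71-high cells die or expand less, or because nonerythroid cells take over.

Start with the existing files. Gate on live, single, glycophorin A-positive cells (Ter119 for mouse), and examine CD71 against forward scatter. A distinct population of small cells favors maturation, whereas a uniform shift without shrinking suggests altered expression. Calculate absolute numbers if possible, since unchanged CD71-low counts with fewer CD71-high cells indicates selective loss or reduced growth.

Then repeat with several doses in three independent cultures or donors, sampling at baseline, 24 hours, the original endpoint and the end of differentiation. Include counting beads, a viability dye and, for human cells, CD49d and band 3. Add cytospins, hemoglobin measurement and a DNA stain for enucleation. If the compound impairs heme synthesis, CD49d may fall alongside CD71 in immature cells, so judge stage from the cytospins. True acceleration should bring nuclear condensation, hemoglobinization and enucleation forward together.

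If these disagree, sort CD71-low cells from both conditions, compare their morphology and replate them. Large cells that keep dividing are immature despite their staining. If CD71 falls within hours, compare surface and total protein to test for internalization. Meanwhile, describe the finding simply as an increased proportion of CD71-low cells.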